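A total overstates the thing it is named after whenever something else adds to it. One sewage sludge test scores all carbon leaving solution as polymer eaten by microbes. Some leaves uneaten, probably as fragments stuck to sludge or glass, so the score can be far too high. Oxygen uptake, which tracks actual metabolism, is the better guide.

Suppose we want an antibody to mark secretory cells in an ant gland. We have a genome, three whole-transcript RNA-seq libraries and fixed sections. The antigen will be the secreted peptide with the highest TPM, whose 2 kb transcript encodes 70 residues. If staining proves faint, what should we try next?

TPM also pools contributions, and the minor one is the most easily exaggerated. All reads on the transcript correspond to all carbon removed, and coding reads to carbon metabolised. Only a tenth of this transcript is coding, so we may have chosen a scarce antigen.

For unknown reasons, some short-peptide genes have deep coverage over a long 3′ UTR and little over the coding sequence. Before changing the staining, view this gene's reads. Then rerank all candidates by aligned bases between start and stop codons, divided by coding length. If ours drops, choose a leader with reads across its mature peptide, ideally confirmed by mass spectrometry.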